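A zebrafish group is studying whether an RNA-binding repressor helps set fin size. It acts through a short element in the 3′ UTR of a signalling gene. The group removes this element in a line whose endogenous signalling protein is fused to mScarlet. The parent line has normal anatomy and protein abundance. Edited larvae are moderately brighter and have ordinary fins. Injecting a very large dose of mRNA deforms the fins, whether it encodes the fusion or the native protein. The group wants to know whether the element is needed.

**1. Do the ordinary fins show that the element is unnecessary?**

They do not. Fins respond to the protein's activity, whereas fluorescence and blots report its amount. If mScarlet makes each molecule somewhat less effective, the fish may develop normally and also tolerate an increase that would be harmful with native protein.

**2. Why do the injections fail to settle the matter?**

A massive dose can drive even a weakened protein beyond the threshold for deformity. Masking appears to matter most near that threshold, where the deletion may lie. Its frequency in fish is unknown, and the useful check is whether a moderate allele behaves alike with and without the tag.

**3. How should the group obtain its answer?**

It should remove exactly the same element in untagged fish and raise both mutants beside both parents. Derepression is tagged mutant fluorescence divided by tagged parent fluorescence, each background-subtracted and matched for stage and tissue. After confirming similar mRNA changes in both backgrounds, the group should measure fins in all four lines and base its verdict on the untagged fish.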